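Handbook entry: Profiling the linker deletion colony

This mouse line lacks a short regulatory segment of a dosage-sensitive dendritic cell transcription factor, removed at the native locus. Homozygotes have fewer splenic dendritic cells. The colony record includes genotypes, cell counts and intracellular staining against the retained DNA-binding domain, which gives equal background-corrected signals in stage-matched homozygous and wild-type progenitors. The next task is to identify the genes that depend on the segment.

1. Read the staining record first. When a deletion raises a factor's abundance, extra protein can mask part of the defect, and deletion-over-null mice are needed to bring dosage nearer normal. This line already has normal abundance.

2. Intercross heterozygotes as usual, because homozygotes and wild-type littermates match in both gene copies and protein. No null cross is required.

3. Sort the same progenitor stage from each, so that maturity does not confound expression.

4. Sequence and compare them directly, since there is no surplus protein to soften the result.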